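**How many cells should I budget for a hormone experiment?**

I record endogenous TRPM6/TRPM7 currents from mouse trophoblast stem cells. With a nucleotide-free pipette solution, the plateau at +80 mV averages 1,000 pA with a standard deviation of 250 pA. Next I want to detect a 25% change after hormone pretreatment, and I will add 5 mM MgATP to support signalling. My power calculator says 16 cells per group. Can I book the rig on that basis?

**Best answer**

Not yet, because your final solution should give only about 300 pA. Overexpressed TRPM6/TRPM7 is reported to ignore MgATP, but native TRPM6 merely raises the IC50 from about 1.5 to 3.2 mM in these cells. Predict the plateau with I = I0 / (1 + ([MgATP]/3.2)^1.8), where I0 is the nucleotide-free current and the concentration is in mM. About 30% remains at 5 mM, even with free Mg2+ matched.

Your target difference therefore shrinks from 250 to about 75 pA. If all the scatter shrank in proportion, 16 cells would still do, but leak and noise will not shrink. For 80% power at a two-sided 5% level, you need roughly 16 × (SD/difference)² cells per group. Should the SD fall only to 125 pA, that means about 45.

I would try 1–2 mM, which keeps about 70–90% of the current, and confirm with a positive control that signalling works. Interleave that solution with nucleotide-free recordings at equal free Mg2+, read the plateau around 400 seconds, and calculate your numbers from the final solution's mean and variance.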